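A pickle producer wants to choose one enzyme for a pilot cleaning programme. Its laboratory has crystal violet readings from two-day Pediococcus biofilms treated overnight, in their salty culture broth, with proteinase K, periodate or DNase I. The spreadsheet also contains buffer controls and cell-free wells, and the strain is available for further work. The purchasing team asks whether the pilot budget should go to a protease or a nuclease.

The purchase depends on biomass removed, so first derive what the readings say about it. Let M be retained biomass, q the signal per unit biomass, and b the blank. Then A ≈ b + Mq. Subtracting each blank and dividing by the fully matched buffer control gives

R = (A_t − b_t)/(A_c − b_c) ≈ (M_t/M_c)(q_t/q_c),

where t means treated and c means control.

Thus 1 − R estimates biomass reduction only when q is unchanged. Protease, like periodate, can push R above one, possibly because loosened cells stay attached and bind more dye. Unmatched SDS may also contribute. Cutting the scaffold lowers M, and that scaffold may be DNA even in a two-day lactic acid bacterial film. Salty spent broth does not necessarily disable DNase.

These possibilities rest on little evidence, so calculate R for each reagent and test both directions. Verify enzyme activity wherever R is near one. Then count attached cells before and after treatment, alongside controls, to distinguish removal from slowed accumulation. Fund the enzyme that removes cells, after checking it at the intended cleaning time on rinsed films.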